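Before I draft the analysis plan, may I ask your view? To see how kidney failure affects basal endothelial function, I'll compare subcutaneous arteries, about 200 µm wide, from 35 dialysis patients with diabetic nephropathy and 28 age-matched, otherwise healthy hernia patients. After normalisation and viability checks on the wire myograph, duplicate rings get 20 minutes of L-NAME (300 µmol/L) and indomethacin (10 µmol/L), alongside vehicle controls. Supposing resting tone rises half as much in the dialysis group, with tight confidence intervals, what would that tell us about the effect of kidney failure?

Let's follow the signal. The endothelium makes nitric oxide and prostanoids, some nitric oxide is lost to superoxide, and the remainder relaxes the muscle. We block production and read the force uncovered. That force also depends on there being tone to uncover, and wire-mounted arteries often have little. Weaker muscle could therefore shrink the response, although scaling to each ring's potassium contraction would reveal a twofold loss of contractile capacity.

Now let's go back to where the arteries came from. Every dialysis artery has also experienced years of diabetes, and no control artery has. Diabetes impairs nitric oxide production, increases its destruction by superoxide and alters prostanoid balance, all without kidney failure. Could that halve our response? It plausibly could, and tight intervals won't help. Nor can we adjust for diabetes, because it coincides exactly with group.

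So we could say that arteries from dialysis patients with diabetic nephropathy show half the contraction to combined blockade, consistent with less basal endothelial dilator influence. We couldn't say how much, if any, is due to kidney failure. For that, we should add non-diabetic dialysis patients, or diabetic controls with preserved kidney function and similar diabetes duration, ideally both, with comparable blood pressure and medication.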